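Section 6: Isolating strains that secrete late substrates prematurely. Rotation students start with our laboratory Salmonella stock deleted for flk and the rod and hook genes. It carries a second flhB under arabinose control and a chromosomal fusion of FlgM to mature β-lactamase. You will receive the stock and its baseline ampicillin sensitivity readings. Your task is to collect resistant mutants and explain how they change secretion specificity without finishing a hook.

1. Spread about a billion cells from each of at least ten independent cultures, since mutants are scarce. Use bile-salt agar with arabinose to keep the extra flhB expressed. Start at 15 µg/mL ampicillin, adjusting against the parent.
2. Replica-plate to remove background, and save all colony sizes to avoid biasing the collection.
3. Before interpreting anything, retest a fliP deletion derivative of each mutant. This step matters most, because roughly half may stay resistant without flagellar export. Check those for secY (prl) changes, which let Sec carry signal-less proteins, and for deletions joining the flgA signal peptide to the reporter.
4. Read the fliP, fliQ and fliR sequences of the remainder. Searching only switch regulators overlooks weakened pores, which are thought to delay FliK until it acts on FlhB with nothing to measure.
5. Separately remove fliK and restore flk, since either should stop late export in a pore mutant.
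6. Determine ampicillin minimum inhibitory concentrations with FlgE-Bla and FliK-Bla in rodless derivatives. Lower values support a pore defect, though normal ones cannot exclude it.
7. If a recurring allele proves recessive, add its wild-type gene and select again to uncover rarer classes.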